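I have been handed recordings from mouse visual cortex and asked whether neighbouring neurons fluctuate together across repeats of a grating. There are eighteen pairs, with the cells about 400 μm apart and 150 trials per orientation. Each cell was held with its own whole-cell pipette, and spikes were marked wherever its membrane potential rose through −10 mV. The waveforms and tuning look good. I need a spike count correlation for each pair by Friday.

Can I trust these counts? On extracellular arrays, shared background voltage can push several electrodes over threshold together and inflate correlations, which calls for whitening across channels before detection. Here, though, each pipette records from inside one cell. Action potentials rise tens of millivolts, far beyond any shared extracellular background, so each crossing is that cell's own spike. I will use the spike times as supplied, count spikes per trial, z-score the counts within each orientation, and compute the Pearson correlation for each pair.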